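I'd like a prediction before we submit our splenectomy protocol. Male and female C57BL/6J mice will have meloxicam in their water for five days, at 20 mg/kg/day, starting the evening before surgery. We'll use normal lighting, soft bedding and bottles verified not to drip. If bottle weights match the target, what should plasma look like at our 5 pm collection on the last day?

Leakage is what most people would query, but your bottles dispose of that. The difficulty is the long lull in intake before collection. Repeated dosing builds a lasting reserve only if some drug survives from one round to the next, and a short-lived one starts almost afresh each day.

Mice drink little while the lights are on, and they lose half their circulating meloxicam every 2.3 hours. Expect most samples to fall below 390 ng/mL, the bottom of the estimated therapeutic range. You might blame the assay or the mixing when both were fine.

Correct daily intake doesn't make this treatment continuous, and starting early won't help. Five days at that dose can also cause intestinal injury and severe illness, with females at greater risk, so don't increase it. Revise the protocol with your veterinarian to use another drug or route. Carprofen is better supported in water, provided that you confirm its efficacy after splenectomy and cover the operation and early recovery separately.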